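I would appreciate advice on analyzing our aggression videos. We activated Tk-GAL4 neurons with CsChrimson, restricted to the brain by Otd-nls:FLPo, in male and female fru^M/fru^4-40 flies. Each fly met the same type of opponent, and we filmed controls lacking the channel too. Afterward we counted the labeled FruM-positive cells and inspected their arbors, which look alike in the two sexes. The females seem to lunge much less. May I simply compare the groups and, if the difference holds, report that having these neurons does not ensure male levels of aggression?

Yes, compare lunges between the sexes directly, with each tested fly as one observation. Score equal periods before and during illumination using the same criteria throughout. Calculate each fly's change in lunge count, compare those changes with a rank-based test, and use the flies lacking the channel to check for responses to light alone. Show the cell counts beside the behavior.

I would hesitate if the females were fru^M/+. That genotype specifies only part of the male Tk-GAL4 population, despite having as many FruM-producing copies as yours, so weak aggression might reflect missing cells. Labeling with fru^FLP would raise a related concern because that insertion partly impairs fru.

Your flies carry fru^M over the deficiency, your recombinase lies outside the locus, and your dissections confirm that the cluster is there. You therefore need no new crosses. Females with the full set are expected to lunge far less than males on activation. If your scoring agrees, report the conclusion you propose, leaving open what else accounts for the behavioral difference.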